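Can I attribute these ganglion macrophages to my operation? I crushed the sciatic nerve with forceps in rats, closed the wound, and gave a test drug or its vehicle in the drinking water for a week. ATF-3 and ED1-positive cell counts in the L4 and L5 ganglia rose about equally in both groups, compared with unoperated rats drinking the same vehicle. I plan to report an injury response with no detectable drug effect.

Rushing to blame the delivery method would be a mistake here. That worry arises when both groups receive an implant such as buffer-soaked collagen sponge, which can attract macrophages to ganglia it probably never touches. ATF-3 then cannot identify the cause, because surgery alone can raise it equally with fewer macrophages.

Your rats drank their treatment, so no carrier was implanted, and your reading stands. Using cells per area, report operated vehicle minus unoperated vehicle as the effect of the operation, crush included. Report operated drug minus operated vehicle, with its confidence interval, as the drug effect.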